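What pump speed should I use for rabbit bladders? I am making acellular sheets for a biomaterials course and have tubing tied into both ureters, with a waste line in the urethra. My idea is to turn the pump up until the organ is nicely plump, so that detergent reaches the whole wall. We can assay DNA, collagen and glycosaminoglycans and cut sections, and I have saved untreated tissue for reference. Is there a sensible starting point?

Residual DNA and matrix content depend heavily on how fluid leaves the bladder, at least in rats. A rat bladder kept plump retains around two to three times the DNA of one that drains freely. Its wall also thins, and much of its collagen and glycosaminoglycan is lost.

Since you want sheets, you can afford a hole. Slice off the apex, pump in through the ureters, and let the liquid fall from the opening with no waste line to restrict it. Start slowly. If the organ bulges or holds a puddle, unblock the hole or make it bigger.

Rat settings are not established for rabbits, so treat your first run as a pilot. Put treated and untreated wall through your three assays, measure thickness, and stain with DAPI. You want nuclear material gone, with matrix and thickness close to normal. Adjust detergent time only after the outflow is right, keeping the shortest exposure that clears nuclei. Controlled low-pressure or cyclic filling has not been ruled out, but it would need its own validation.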